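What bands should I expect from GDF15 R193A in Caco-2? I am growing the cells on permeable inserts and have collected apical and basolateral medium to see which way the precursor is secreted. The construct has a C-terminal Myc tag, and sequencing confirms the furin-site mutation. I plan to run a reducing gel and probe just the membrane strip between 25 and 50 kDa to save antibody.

Probe the whole membrane, and use a gel that retains small proteins. Expect precursor around 35–40 kDa plus a mature-sized band around 12–15 kDa, allowing for your tag. Although R193A works in SW480, it does not abolish processing in Caco-2. Different lines carry different proteases, so a correct plasmid does not guarantee an uncleavable protein.

Searching the complete precursor for two arginines with two intervening residues turns up another candidate site at 209–212. Cutting there would keep Myc and shorten the mature chain by only 16 residues. The escape is known only from blots, and neither the site nor the enzyme is established.

You must measure the ratio yourself. Run medium from vector, wild-type and mutant Caco-2 beside the same SW480 set, since lysates will look uncleaved regardless. For each compartment, calculate mature signal over mature plus precursor signal, and compare the mutant with its own wild-type control. Matrix retention of precursor can raise that value. Unless the small band is negligible, describe the secreted material as a mixture.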